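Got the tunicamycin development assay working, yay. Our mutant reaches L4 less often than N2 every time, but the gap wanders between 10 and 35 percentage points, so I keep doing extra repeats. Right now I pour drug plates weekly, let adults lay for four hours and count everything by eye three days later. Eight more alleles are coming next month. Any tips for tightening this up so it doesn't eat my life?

A gap that always points the same way is a good start. My best bet for the wandering is drug potency, since tunicamycin's dose response is steep, followed by scoring while animals are still reaching L4.

- Use one drug lot, frozen as single-use DMSO aliquots. Add it to agar cooled to 55°C, store plates cold and dark, and fix both plate and lawn age.
- Run one pilot at 0, 1, 2, 3 and 5 µg/ml with matched DMSO, and choose a dose where about 80% of N2 reach L4 and the mutant clearly struggles.
- Shorten the lay to two hours with well-fed day-one adults, aiming for 50 to 80 eggs per plate. Count the eggs, because dead larvae disappear.
- Hold plates at 20°C and score "L4 or older" blind at a fixed hour. Check at both 72 and 96 hours in the pilot. If the mutant catches up, you are measuring delay and timing is critical.

For the new alleles, run two sets of four, each with N2 and your original mutant. Use three drug plates and one DMSO plate per strain, and stop at three independent runs. Compare against same-day N2, with run as a blocking factor, so some wandering no longer calls for repeats. Filming each plate briefly lets you count later.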